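Measuring a freshly cast microchannel is meant to tell its maker how much fluid it will carry. Yet channels in a water-softening polymer composite can copy their mold well, then lose much of their depth during soaking and sealing.

Antibiotic resistance is similarly generous about spore labelling. Nearly all Bacillus spores can retain a plasmid's resistance marker while many show none of its fluorescent protein, possibly because copy numbers vary. In each case, I would be inspecting the work with several chances of failure still ahead.

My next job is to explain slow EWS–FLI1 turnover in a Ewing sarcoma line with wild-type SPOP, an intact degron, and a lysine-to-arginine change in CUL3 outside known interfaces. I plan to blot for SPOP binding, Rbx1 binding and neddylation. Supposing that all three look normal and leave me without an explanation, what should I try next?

Those blots are my unsealed channel, or my resistant spore. Substrate capture and ubiquitin transfer still lie ahead, so I could cross off CUL3 while it is the culprit.

A conservative change outside the interfaces can spare assembly and still impair degradation, apparently because the adaptor grips substrate poorly. That rests on little beyond E358Q, so for my variant it is a suspicion.

I'll compare substrate levels with vector, wild type and variant at matched expression. Then I'll briefly block the proteasome to equalize inputs, and measure EWS–FLI1 per SPOP in pull-downs. Finally, I'll deplete CUL3 and SPOP separately here and in several wild-type lines. If substrate rises in those but not in mine, despite good depletion, my line's pathway is probably already inactive.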